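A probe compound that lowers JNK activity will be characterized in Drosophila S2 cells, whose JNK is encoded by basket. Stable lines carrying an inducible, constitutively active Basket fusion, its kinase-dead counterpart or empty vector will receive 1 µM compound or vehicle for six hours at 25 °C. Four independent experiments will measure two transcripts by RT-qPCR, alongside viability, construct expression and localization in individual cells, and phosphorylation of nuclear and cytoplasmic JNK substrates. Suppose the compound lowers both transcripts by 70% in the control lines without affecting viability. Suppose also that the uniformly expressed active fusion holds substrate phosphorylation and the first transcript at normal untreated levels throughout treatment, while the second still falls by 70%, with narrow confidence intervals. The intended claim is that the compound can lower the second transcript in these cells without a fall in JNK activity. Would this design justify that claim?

A transcript that keeps falling during a rescue is informative only if the rescue has worked. An active kinase might still be inhibited by the compound, or might restore signaling only after an early lapse. Here, however, substrate phosphorylation stays at untreated levels throughout exposure. The first transcript is also preserved, which shows that the maintained activity reaches gene expression and that the fusion can overcome an effect of this dose.

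Bulk measurements could conceal a mixture of overactive and unrescued cells, but uniform expression in individual cells makes that unlikely, especially as an explanation for an undiminished 70% fall. A fusion confined to the wrong compartment is similarly hard to sustain when localization is examined and both nuclear and cytoplasmic substrates remain phosphorylated. Excessive signaling could change how the second transcript is regulated, yet the measured activity is normal. The kinase-dead and empty-vector lines account for induction and for the presence of the fusion protein, and flies have no second JNK gene whose inhibition might go unrescued.

Could the second transcript depend on a small pool of endogenous Basket that the fusion cannot replace? No finite substrate panel excludes this entirely. It would, though, require essentially the whole response to run through that pool while every measured output was restored, and nothing in the results points that way. Cell death or a general collapse of transcription is also a poor explanation, given unchanged viability and a normal first transcript. Four independent experiments with narrow intervals leave little room for a substantial partial rescue hidden by noise.

The proposed wording asks no more than these observations supply. It says that the compound can lower this transcript in these cells while JNK activity is maintained. It does not name another target or deny that JNK can also regulate the gene. On the supposed results, the design justifies that claim with good confidence at the tested dose and duration, and the work should proceed as planned.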